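A membrane can concentrate two proteins and turn them to face each other, so a soluble substitute for either may perform poorly. An uncleavable mutant of the protease matriptase looks dead when its partner, prostasin, is supplied in solution, yet signals with anchored prostasin, probably because they then share a membrane. Normal matriptase responds either way, so the control gives no warning.

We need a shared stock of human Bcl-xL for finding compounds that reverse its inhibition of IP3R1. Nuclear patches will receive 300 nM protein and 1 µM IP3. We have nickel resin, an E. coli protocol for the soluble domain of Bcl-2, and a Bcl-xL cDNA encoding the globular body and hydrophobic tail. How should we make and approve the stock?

Borrowing that protocol would turn a tethered protein into a free one, forfeiting whatever help the surface gives. Bcl-xL would resemble soluble prostasin, with Bcl-2 as the misleadingly tolerant control. We would have no inhibition to reverse, and would miss useful compounds.

Although the data are few and the mechanism is open, purified Bcl-xL depends on its tail anchor in this assay, and purified Bcl-2 does not. Prostasin can simply be expressed in the test cells, but our anchor must survive purification.

1. Clone residues 1–233 behind an N-terminal His6 tag.
2. Measure each batch's intact mass. Soluble bacterial protein can be clipped, in which case try inclusion bodies.
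3. Titrate 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM Bim.
4. Approve batches that halve release near 20 nM. Never approve on stability alone, since tailless protein melts higher yet fails throughout this range.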